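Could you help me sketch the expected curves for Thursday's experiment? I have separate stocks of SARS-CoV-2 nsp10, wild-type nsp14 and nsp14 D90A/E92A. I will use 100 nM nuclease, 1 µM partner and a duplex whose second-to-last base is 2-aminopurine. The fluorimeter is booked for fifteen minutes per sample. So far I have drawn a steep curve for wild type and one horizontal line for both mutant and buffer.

Draw two possibilities for the mutant, a flat line and a lag followed by a slow climb, and book a longer pilot to see which you get. Labs differ over whether D90A/E92A is fully inactive. It can look dead by FRET or gel even with plenty of enzyme, and no particular residual percentage can be predicted.

Your reporter is freed by the second excision, so a slow enzyme could spend the whole fifteen minutes in its lag. Keep reading for many times as long as wild type needs to plateau, with RNA in buffer as your baseline.

Add samples containing only 1 µM nsp10 and only 100 nM of each nsp14 with the substrate. These let you interpret a climb before blaming RNase. If a lone protein gives a similar signal, contamination is likely. If the climb needs both subunits, it favours catalysis by the mutant, though traces of wild type would behave similarly.

Finally, run the products on a gel, and report whether you detected activity along with your conditions and detection limit.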